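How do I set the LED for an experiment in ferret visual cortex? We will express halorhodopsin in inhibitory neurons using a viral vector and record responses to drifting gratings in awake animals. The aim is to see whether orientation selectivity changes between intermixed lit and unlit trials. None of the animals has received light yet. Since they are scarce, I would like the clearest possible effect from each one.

Set it by the change in spontaneous firing, approaching from below. Going straight for maximal suppression has a possible cost: in awake mouse auditory cortex, strong halorhodopsin silencing of interneurons can abolish sensory responses and leave long-lasting bursting. That is one group's unquantified observation, and labs have had differing results. In ferrets it is only a risk, but intermixed trials would conceal it, because any lasting change affects both conditions.

1. Record blank-screen activity and reference grating responses before using the LED.
2. In each ferret, pulse briefly during the blank screen, starting very dim.
3. Keep the first intensity that clearly increases firing. Someone else's brightness may give quite different silencing in your animals.
4. After calibration and again at the end, compare LED-off rate, burstiness and grating responses with step 1.

If a change persists, leave out the subsequent data and try a lower setting in an unexposed animal first. If the cortex is stable but selectivity does not move, suppression may be too weak, so go up one step and repeat the check.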